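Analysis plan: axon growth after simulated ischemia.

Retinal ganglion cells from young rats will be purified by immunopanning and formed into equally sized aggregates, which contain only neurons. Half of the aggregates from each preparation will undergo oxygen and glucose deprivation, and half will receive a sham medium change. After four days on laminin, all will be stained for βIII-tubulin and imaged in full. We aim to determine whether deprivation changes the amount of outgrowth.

The usual readout is βIII-tubulin-positive area outside the tissue, and its weakness is that it includes any labeled cell, whether neuronal or not. That matters for retinal explants after ischemia, which release more Müller cells and astrocytes, some expressing βIII-tubulin. Such cultures need GFAP co-staining and counts of GFAP-negative axons at a fixed distance. Our aggregates consist solely of neurons, so there are no glia to migrate, and we will use area as the primary outcome.

An analyst unaware of treatment will outline each aggregate, apply one intensity threshold throughout each staining batch, and measure the positive area beyond the outline. Detached aggregates will be excluded, and their number will be reported for each condition.

Values will be averaged by condition within each independent cell preparation, which is the unit of replication. We will report the mean paired difference between deprived and sham cultures with its 95% confidence interval. Any difference will be interpreted as a change in total neurite outgrowth in culture.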